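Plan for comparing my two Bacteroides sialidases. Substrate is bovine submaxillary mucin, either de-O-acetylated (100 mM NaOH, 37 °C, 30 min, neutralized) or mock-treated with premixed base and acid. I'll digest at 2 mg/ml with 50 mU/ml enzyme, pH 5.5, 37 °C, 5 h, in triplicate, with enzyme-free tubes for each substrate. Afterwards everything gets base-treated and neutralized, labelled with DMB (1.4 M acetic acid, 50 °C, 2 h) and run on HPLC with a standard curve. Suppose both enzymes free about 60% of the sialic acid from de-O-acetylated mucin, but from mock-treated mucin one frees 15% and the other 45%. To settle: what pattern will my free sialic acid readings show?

DMB labelling was developed for sialic acids already released from their glycans. It needs the free keto acid, so it distinguishes free from bound sugar only if glycosidic bonds survive the workup. These digests still contain bound sialic acid, whose linkage is acid-labile, so that assumption needs checking.

Deliberate release typically takes about 2 M acetic acid at 80 °C for three hours. At 50 °C, hydrolysis should be a few tens of times slower, giving a rough estimate of 5 to 10% release during labelling. Most of the bound pool would have to hydrolyse to obscure a difference between 15% and 45%. Incubation at pH 5.5 and 37 °C adds little, and although base may detach some O-glycans, their sialic acid remains glycosidically linked and unlabelled. The enzyme-free tubes measure all of this background.

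Simple quantification also assumes that the sialic acids are in the same form as the standards, whereas this mucin is heavily O-acetylated. The final base treatment solves that by collapsing the variants into Neu5Ac and Neu5Gc. It also exposes previously protected residues, so any sialidase surviving to neutralization could inflate the mock-treated readings. However, a repeat of the 30-minute treatment near pH 13 should denature these enzymes, and the acidic labelling mixture would further suppress activity, making substantial late release unlikely.

The readings should therefore follow the true release. Both enzymes will give similarly high values on de-O-acetylated mucin, while on mock-treated mucin one will fall to about a quarter of that value and the other to about three quarters. With an illustrative 5% background, raw readings would be about 62% for both, against 19% and 48%. Subtracting the matched blanks gives about 57%, 14% and 43%, preserving the threefold difference and showing that the second enzyme is less hindered by O-acetylation.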